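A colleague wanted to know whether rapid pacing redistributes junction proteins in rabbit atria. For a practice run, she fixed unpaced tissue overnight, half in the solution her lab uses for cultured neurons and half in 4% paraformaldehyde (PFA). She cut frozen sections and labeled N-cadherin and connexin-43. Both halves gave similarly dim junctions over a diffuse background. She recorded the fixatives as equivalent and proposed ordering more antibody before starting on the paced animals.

Benchmarking a borrowed fixative against overnight PFA is customary, but a tie can mean that both failed. Long PFA fixation can mask junctional epitopes. Her neuron recipe turns out to be glyoxal with ethanol and 0.8% acetic acid, and in mouse heart that little acid can lower N-cadherin contrast severalfold. Ethanol alone costs much less. She should remove the acid before blaming the antibody.

1. Prepare 3% glyoxal in PBS with no additives. Stock volume equals final volume × 3 ÷ stock percentage, so 400 mL takes 30 mL of 40% stock and 370 mL PBS. Keep it dark at 4°C for no more than a month.
2. Make separate test versions containing either 0.8% acetic acid or 20% ethanol, holding glyoxal at 3%. Record every pH.
3. Rinse out the blood with PBS and divide the atria into comparable small pieces. Immerse pieces in each version overnight at 4°C. When fixing whole hearts later, perfuse with PBS and fixative first.
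4. Fix other pieces in 4% PFA for 15 minutes or overnight. The brief control prevents an easy, misleading win for glyoxal.
5. Wash, then leave the tissue overnight in 15% sucrose and overnight again in 30%. Freeze and section.
6. Permeabilize for one hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS, then block and stain everything together.
7. Divide peak by valley intensity along lines crossing the junctions. Confirm that connexin-43 lies beside N-cadherin rather than coinciding with it completely.
8. Examine eosin-stained sections for widened spaces between fibers.

The basis for this advice is a small amount of mouse work, and it is unclear whether acidity or acetate does the harm. She should therefore repeat the comparison in several rabbits and keep an additive only if it demonstrably helps.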